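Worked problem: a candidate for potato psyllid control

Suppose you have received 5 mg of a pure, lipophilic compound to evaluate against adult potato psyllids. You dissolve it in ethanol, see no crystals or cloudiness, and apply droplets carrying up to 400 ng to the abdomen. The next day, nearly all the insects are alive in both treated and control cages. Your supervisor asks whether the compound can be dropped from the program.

It cannot be dropped yet, because ethanol alone may have failed to deliver it. A trace of nonionic surfactant can raise the apparent contact potency of a lipophilic compound by an order of magnitude or more, probably by helping it spread over and cross the insect's wax. Try this before spending material on larger doses or another solvent.

First, prepare 1% (v/v) Tween-80 by making 100 µL up to 10 mL in absolute ethanol. Make 100 µL of that stock up to 10 mL in ethanol to reach 0.01%.

Second, calculate the top concentration by dividing dose by droplet volume. Here, 400 ng in 200 nL requires 2 mg/mL, so dissolve 1 mg in 0.5 mL of the Tween vehicle. Threefold dilutions give about 133, 44, 15 and 4.9 ng per droplet. Always dilute with the Tween vehicle, since plain ethanol would reduce the surfactant at each step.

Third, prepare a matching series in plain ethanol. Each series needs its own control, consisting of its vehicle without compound.

Fourth, deliver 200 nL to the abdomen of each chilled adult, allowing roughly ten insects per treatment in each of three cohorts.

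Fifth, record mortality after 24 hours. Both controls should lose fewer than 10%. Adjust each treated proportion dead, T, for its control proportion, C, using (T − C)/(1 − C). Where deaths rise with dose, fit a curve, shifting the range if needed, and state the vehicle beside the LD50.

If only the Tween series kills, formulation was the obstacle and the compound stays in the program. If neither does, consider different adjuvants or solvents, larger doses, synergists or injection. Support for the surfactant effect is narrow, and the best concentration is unsettled, so these paired series also serve as your check of benefit and tolerance in potato psyllids.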